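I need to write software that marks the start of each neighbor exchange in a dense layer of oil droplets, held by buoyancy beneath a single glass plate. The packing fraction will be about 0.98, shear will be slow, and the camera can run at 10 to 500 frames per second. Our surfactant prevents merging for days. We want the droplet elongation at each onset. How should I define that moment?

Coalescence could masquerade as contact loss, but your surfactant takes care of that.

The harder matter is locating the beginning of an event whose obvious landmark is its end. Under gentle forcing it is natural to treat the two as one configuration, yet a local rearrangement can run far faster than the forcing. If you trigger on touching junctions, you may sample droplets that are already rearranging, and report their shapes as the threshold, along with too short a contact length.

In confined emulsion monolayers, even non-adhesive ones, the final collapse can begin with about a junction's width of flat contact remaining. Why is unknown, so your single-plate geometry needs its own calibration.

Begin with one junction width as a provisional marker, and save frames well before and after each contact crosses it. For many events, plot flat length, junction width and junction center separation against time, and look for a change from slow shortening to rapid collapse. Try 20, 100 and 500 frames per second, and a second shear rate, to learn whether that change occurs at a reproducible length. If contacts shrink smoothly to zero, the touching criterion will do. If they accelerate sharply, define onset there, and take the elongation from the frame just before it.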